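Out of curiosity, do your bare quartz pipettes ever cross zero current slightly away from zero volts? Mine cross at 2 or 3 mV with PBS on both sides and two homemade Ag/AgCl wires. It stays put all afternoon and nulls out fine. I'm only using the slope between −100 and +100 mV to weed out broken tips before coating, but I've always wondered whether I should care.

No, you needn't care. A stable 2 or 3 mV offset is normal for homemade Ag/AgCl wires, which rarely have identical potentials. It shifts the curve without meaningfully changing your slope, so null it and carry on.

If it ever climbs to around 10 mV or starts wandering during a session, rechloridise both wires.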